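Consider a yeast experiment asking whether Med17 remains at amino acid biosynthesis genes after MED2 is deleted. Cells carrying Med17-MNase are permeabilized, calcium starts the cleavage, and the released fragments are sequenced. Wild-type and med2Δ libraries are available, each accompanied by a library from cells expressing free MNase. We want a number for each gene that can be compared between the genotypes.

All accessible sites in one library experience the same enzyme dose and digestion. Call their shared cutting factor s. Depth scaling need not remove it, because digestion affects what share of reads comes from open DNA.

In a simple model, signal in the 500 bp upstream of a transcription start is U = s(a + b), where a represents accessibility and b represents binding. Free MNase, in different cells, gives F = s′a. Therefore U/F = (s/s′)(1 + b/a). A mutation that raises only s′ k-fold lowers the log2 ratio by log2(k), although b never changed.

To cancel s, we need open, unbound DNA from the fusion library itself. The 500 bp centered on the gene's transcription end site supplies T = sc, where c is its accessibility. Then:

E = log2(U/T) = log2[(a + b)/c]

The difference E(med2Δ) − E(wild type) follows binding, provided gene ends remain unbound and accessibility does not shift selectively. Free MNase tests the latter assumption, since its own E is log2(a/c). Plot that separately, without subtracting it, and check that it is low and similar in both genotypes.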